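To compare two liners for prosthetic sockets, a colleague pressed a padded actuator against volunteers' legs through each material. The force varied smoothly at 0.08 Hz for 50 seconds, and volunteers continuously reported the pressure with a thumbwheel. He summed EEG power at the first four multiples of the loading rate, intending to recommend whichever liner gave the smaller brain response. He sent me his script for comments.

The ranking could reflect which liner prompts more thumbwheel adjustments. At such slow rates, reporting a sensation can inflate the higher multiples with little effect on the first. I asked for three changes.

First, he should drop the sum and repeat some runs without reporting. Only multiples that survive may return, measured from those runs. This also checks whether reporting affects 0.08 Hz, which remains provisional meanwhile because the limited evidence concerns heat and sound.

Second, he should suppress brief responses to each press, since these can masquerade as slow tracking. For both liners, replace each trial x with x − m + g. Here m is its 0.5-second moving mean, and g is m after a 2-second median filter and Gaussian smoothing (1-second full width at half maximum). Any high-pass should stay at or below 0.02 Hz.

Third, he should take trial-averaged log power at 0.08 Hz minus its mean at 0.06 and 0.10 Hz, using predetermined electrodes. Unless group scores are reliably positive and trial phases align beyond chance, there is no dependable response with which to rank the liners.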